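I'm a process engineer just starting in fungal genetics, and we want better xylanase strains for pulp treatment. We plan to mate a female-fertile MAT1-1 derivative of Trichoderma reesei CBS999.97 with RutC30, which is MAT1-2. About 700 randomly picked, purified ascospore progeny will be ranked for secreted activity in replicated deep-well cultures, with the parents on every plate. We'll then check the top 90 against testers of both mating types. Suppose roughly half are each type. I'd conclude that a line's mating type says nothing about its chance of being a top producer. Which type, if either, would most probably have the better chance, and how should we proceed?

What would half of each type among the winners tell me? It shows equal chances only if the 700 were also half and half. Meiosis produces that ratio, but do the spores keep it?

They must mature, germinate, form colonies and survive purification. Random picking samples only the survivors. Is there reason to expect uneven losses here? Yes. RutC30 was heavily mutagenized and carries chromosome rearrangements. Crossing it to a different wild background can yield spores with missing segments or poor growth. Any such loss linked to the mating locus would skew the recovered types.

Which way would it go? The mutational burden lies on the RutC30 side, so I would expect its MAT1-2 region to be the one depleted. That direction is an inference, since rearrangements alone can remove both types equally. Could RutC30's high secretion settle the matter instead? No, because production alleles unlinked to mating type should reach both types alike.

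What would depletion do to the conclusion? Suppose, for illustration, that 210 progeny are MAT1-2 and 490 are MAT1-1. With 45 winners each, their chances are about 21 and 9 percent. An even split at the top would conceal a twofold advantage.

Do replication and parental controls catch this? They improve the ranking, but cannot reveal the starting ratio. Could the testers distort the count? Somewhat, because progeny can inherit female sterility from RutC30, and failed matings would go unscored.

My expectation is that MAT1-2 has the better chance, by being rarer among the survivors. I am only moderately confident of that direction, but sure that the top 90 alone cannot establish independence. Run the screen, and type all 700 by PCR for both mating alleles. Then compare the fraction of each type that reaches the top 90, while choosing production strains on measured activity.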